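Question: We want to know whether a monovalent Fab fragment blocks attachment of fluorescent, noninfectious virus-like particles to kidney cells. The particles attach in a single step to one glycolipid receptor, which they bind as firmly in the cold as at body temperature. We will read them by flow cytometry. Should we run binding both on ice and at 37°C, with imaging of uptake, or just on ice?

Best answer: Many people would worry about antibody clumping the particles, but a monovalent Fab cannot bridge them.

The more interesting issue is that you would stop a process early and judge it from there. That overstates success if a harder step remains untested. Cytomegalovirus attaches in stages, and an inhibitor that looks inert on ice can halve its retention at 37°C, possibly by blocking a firm grip that follows loose tethering.

Your particles have no such second stage. Their only attachment step is completed in the cold, so choose ice alone. Preincubate them with the Fab, an irrelevant Fab or buffer, and bind for 60–90 minutes on ice. Wash cold, fix, subtract the fluorescence of cells given no particles, and compare the treatments.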